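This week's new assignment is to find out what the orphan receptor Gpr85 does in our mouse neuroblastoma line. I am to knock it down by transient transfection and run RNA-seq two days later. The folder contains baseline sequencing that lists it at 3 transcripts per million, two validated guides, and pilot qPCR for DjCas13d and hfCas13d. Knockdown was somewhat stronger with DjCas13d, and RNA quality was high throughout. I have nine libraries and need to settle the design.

The obvious choice is DjCas13d, so I should ask whether anything argues against it. The known trouble comes with abundant targets, roughly the top 5% of transcripts. These activate so much enzyme that bystander cutting by DjCas13d can change hundreds of genes while the rRNA still looks fine. For such a target I would give up a little knockdown and use hfCas13d.

Gpr85 is at 3 transcripts per million in these very cells. Although nobody has established an exact safe cutoff, this is plainly a weakly expressed gene, with little RNA available to activate the enzyme. Either variant is acceptable, and I will use DjCas13d for its better knockdown.

First, I will set up three independent transfections, each with the first guide, the second guide and a non-targeting guide in separate wells. That accounts for all nine libraries. Plasmid amounts and cell density will be the same across conditions.

Second, I will harvest at 48 hours, check RNA integrity and confirm depletion by qPCR. With so scarce a transcript, I need enough input RNA for a reliable measurement.

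Third, I will prepare the libraries together and compare each targeting guide with the control, including transfection day in the model and controlling the false discovery rate.

Fourth, I will give priority to genes that move in the same direction with both guides. Results with these enzymes differ among labs, so I will also check that Cas13d reads are comparable between targeted and control samples, which costs nothing extra.

Last, I will confirm the few hits we want to pursue by an independent knockdown method, as I would for any such experiment. I see no reason to change enzymes or spend libraries comparing them, so I can seed the cells tomorrow.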